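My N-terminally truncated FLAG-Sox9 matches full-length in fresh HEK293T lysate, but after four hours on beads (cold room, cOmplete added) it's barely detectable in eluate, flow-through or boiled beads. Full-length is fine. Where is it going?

My best bet is that it's being degraded in the lysate, possibly by the proteasome, which cOmplete barely inhibits and the cold only slows. Truncation can expose an unstructured end or destabilize the HMG box, so the mutant disappears while full-length survives. cOmplete also misses aspartic proteases, and even a single clip that removes FLAG would make it vanish from your blot.

The next possibility is that it's sticking to the tube or aggregating. Aggregates that settle with the beads should appear on boiling, but you'd miss material left on the plastic or stuck in the gel well. Less likely, it binds weakly and leaves in the washes.

To tell these apart, hold bead-free lysate in the cold room for four hours with DMSO alone, with fresh MG132 at 20 µg/mL (about 42 µM, or 1:500 from a 10 mg/mL DMSO stock), or with MG132 plus 1 µM pepstatin A and 2 mM EDTA, alongside full-length. Take uncleared samples straight into SDS buffer at zero, one and four hours. Then spin the remainder, keep the pellet and supernatant, and rinse the emptied tube with hot sample buffer. Blot equivalent amounts with anti-FLAG and a C-terminal Sox9 antibody, leaving the stacking gel on.

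Rescue by inhibitors or the appearance of smaller bands means proteolysis, though MG132 also blocks calpains and some cathepsins, so it won't identify the protease. Sox9 signal without FLAG means the tag is being clipped. Signal in the pellet, well or tube rinse means aggregation or adsorption. If it survives all this, check your washes.

For the next IP, I'd add those inhibitors plus fresh 1 mM PMSF to every lysate, including full-length and controls, and to any dilution or binding buffer. Use low-binding tubes and bind for just 45 to 60 minutes, which is plenty for overexpressed FLAG protein. Wash quickly and elute immediately. Confirm that the truncation survives before comparing partner recovery, or its loss will look like weaker binding. If it's aggregating, try 250 to 300 mM NaCl with 0.5% NP-40 and 10% glycerol, provided any partners you want tolerate the salt.

If it still disappears, move the tag to the other end or shift the boundary, keeping clear of the HMG box (roughly residues 100 to 180). If you don't need native complexes, lyse in hot 1% SDS and dilute tenfold into Triton buffer before the IP.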